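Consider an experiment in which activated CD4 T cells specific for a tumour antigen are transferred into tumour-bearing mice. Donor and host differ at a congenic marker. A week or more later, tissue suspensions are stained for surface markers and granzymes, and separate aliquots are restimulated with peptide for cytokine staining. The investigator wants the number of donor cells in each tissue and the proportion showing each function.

These data arise from injected cells and their descendants, all of which inherit the congenic marker. They need not all display CD4. Where tumour antigen persists, a large CD4-negative population can appear within a week, with more granzyme, stronger killing and less IFN-γ and TNF-α co-production.

Let N be the donor total and f the fraction lacking CD4. A CD4 gate retains C = (1 − f)N cells, so N = C/(1 − f). If f were one half, the true count would be double the gated count.

Now let a readout have frequency p among CD4-positive donors and q among CD4-negative donors. The subsets contribute (1 − f)Np and fNq cells with that readout. Adding them and dividing by N gives the overall frequency, P = (1 − f)p + fq.

The CD4 gate reports p, so its error is p − P = f(p − q). For granzymes, q exceeds p, and the gate reads low. For cytokine co-production, p exceeds q, and it reads high. Replication cannot remove either bias.

Neither f nor q can be learned from inside the CD4 gate, which dictates the procedure.

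1. Document input purity and CD4 expression, and harvest without CD4 enrichment.
2. Select live singlets and then the congenic marker, judging background from tumour-bearing hosts given no cells. This population supplies N and P directly.
3. Divide it by CD4. Obtain f from unstimulated cells, since restimulation can depress CD4.
4. Establish that the negative cells express TCRβ, respond to cognate peptide, and lack CD8, B-cell, NK, myeloid and erythroid markers.
5. Report the whole population and both subsets. If only CD4-selected data survive, label the results accordingly.

The algebra is general, but the biological evidence covers one mouse transgenic specificity and may not extend to endogenous or human cells. Measure f for every tissue and time point. As it approaches zero, the errors vanish.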